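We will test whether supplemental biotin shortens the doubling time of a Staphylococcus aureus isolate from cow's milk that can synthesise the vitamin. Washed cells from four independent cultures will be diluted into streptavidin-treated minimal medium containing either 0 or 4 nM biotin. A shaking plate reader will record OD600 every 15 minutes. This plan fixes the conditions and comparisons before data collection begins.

The main test will run at 30°C for about 40 hours, with a matching plate at 37°C. Testing at the optimum alone could hide a benefit, since biotin production need not limit growth there.

Each doubling time will equal ln2 divided by the exponential-phase slope of ln(blank-corrected OD) versus time. Treatments will be compared within each temperature, and equal rates at 37°C will not be taken as evidence of no benefit elsewhere. Reports of this dependence are inconsistent between labs, so the paired plates will check whether it holds for our isolate.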